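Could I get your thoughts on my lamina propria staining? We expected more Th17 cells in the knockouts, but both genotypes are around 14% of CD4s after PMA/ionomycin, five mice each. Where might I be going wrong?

You may not be going wrong at all. Around 14% is plausible, particularly in small intestine with segmented filamentous bacteria, and the genotypes may simply have similar frequencies. I'd check three things in your existing data:

1. Confirm the IL-17A gate on live CD4 T cells against an unstimulated control, if you ran one.
2. Compare absolute numbers, since equal percentages can hide a larger CD4 pool.
3. Plot each mouse by cage, because microbiota can outweigh genotype, and five per group can miss a modest effect.

If those look sound, report no detectable difference. PMA/ionomycin shows what cells can make, so if your hypothesis concerns activity in vivo, measure tissue Il17a and Il22 transcripts in littermates before repeating the staining.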